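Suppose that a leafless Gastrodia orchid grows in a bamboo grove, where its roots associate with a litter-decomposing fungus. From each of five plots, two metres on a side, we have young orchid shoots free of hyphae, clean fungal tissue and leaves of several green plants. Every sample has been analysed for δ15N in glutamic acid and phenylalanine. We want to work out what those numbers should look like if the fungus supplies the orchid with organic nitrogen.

The two amino acids become enriched at different links in this food chain: glutamic acid (Glu) in the fungus, and phenylalanine (Phe) in the plant that feeds on it.

Let the green plants in a plot average G for Glu and P for Phe. Typically, G − P is about −8.4‰.

The fungus behaves much like an animal consumer, reaching approximately G + 6.5 and P − 0.7.

The orchid then adds a small shift, a, to Glu and a large one, b, to Phe. Expect a to be near zero and b to be roughly 10–20‰. Probably, nitrogen recycling keeps a small, while deamination for phenylpropanoid synthesis leaves the remaining Phe heavy. Thus:

Orchid Glu = G + 6.5 + a

Orchid Phe = P − 0.7 + b

Substituting into the conventional trophic position formula gives:

TP = (Glu − Phe + 8.4)/7.6 + 1 = 1 + (7.2 + a − b)/7.6

Once b exceeds a by about 7‰, TP falls to 1 or less, although the orchid feeds at about level 3. Subtraction has erased the evidence. Taken individually, however, both amino acids remain above G and P, which leads to the procedure.

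1. Calculate εGlu = orchid Glu − G and εPhe = orchid Phe − P in every plot.
2. Require both to be clearly positive against the variation among green plants. Either may be the larger.
3. Obtain a and b by subtracting the measured fungus from the orchid, and require b to exceed a. Fungal values estimated from G and P would add no independent evidence.
4. Confirm that the fungus has a TP of roughly 2–3, and compare the verdict with bulk δ13C, δ15N and nitrogen concentration.

Meeting these conditions supports fungal organic nitrogen uptake, but shows neither carbon gain nor degree of dependence. The mechanism is untested and the size of b rests on few measurements, so step 3 is your own check on it. Proof requires tracers.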